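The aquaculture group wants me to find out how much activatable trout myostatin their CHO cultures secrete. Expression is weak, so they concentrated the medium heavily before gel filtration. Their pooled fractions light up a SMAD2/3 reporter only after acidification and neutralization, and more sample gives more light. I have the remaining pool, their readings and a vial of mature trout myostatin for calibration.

Weak expression and heavy concentration worry me, because host proteins were concentrated too. Any latent TGFβ among them would also wake up in acid and titrate on this reporter. That source is plausible but unproven, so I need to measure the background here.

My main job is to find how much signal a selective antagonist removes. Since this is fish protein, I'll first verify that 100 nM GASP1 shuts off a comparable dose of the trout standard.

I'll request empty-vector CHO medium and match its volume, concentration and fractions to the pool. Both preparations, plus plain buffer, get an hour at pH 2.5 followed by neutralization. Each then goes on cells below saturation, with and without GASP1. After interpolating every reading, I'll calculate (unblocked equivalents − blocked equivalents) × dilution.

The leftover signal ought to match the mock. Dilutions should agree, and standard spiked into activated mock should be recovered. I'll also look for GASP1-sensitive activation without acid, using reporter cells expressing the protease TLL2. If most of the acid signal survives GASP1, I'll purify further before quoting anything.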